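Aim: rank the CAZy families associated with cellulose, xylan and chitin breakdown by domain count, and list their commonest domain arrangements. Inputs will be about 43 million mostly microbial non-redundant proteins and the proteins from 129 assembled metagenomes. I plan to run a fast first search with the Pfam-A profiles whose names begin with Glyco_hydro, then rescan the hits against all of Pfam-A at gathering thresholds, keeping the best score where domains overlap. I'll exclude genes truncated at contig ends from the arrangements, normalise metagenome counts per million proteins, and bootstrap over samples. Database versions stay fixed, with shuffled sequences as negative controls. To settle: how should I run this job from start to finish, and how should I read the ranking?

Pfam could miss divergent enzymes or blur related families, but its catalytic-domain profiles at gathering thresholds are generally adequate for a family-level ranking. Scattered errors should only swap close neighbours.

The name filter matters much more. GH5, one of the largest cellulase families, is represented by the profile named Cellulase (PF00150). Its proteins would reach your rescan only through a cross-hit or another Glyco_hydro domain, so GH5 would be badly undercounted and its arrangements skewed. Shuffled sequences and bootstrapping cannot reveal that. The filter also omits oxidative enzymes such as AA10 (LPMO_10).

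Build the first search from a curated CAZy-to-Pfam accession map, including PF00150 and, if in scope, the monooxygenases and esterases. Confirm that it recovers characterised members of every target family, and compare a random subset with dbCAN. Then rescan and resolve overlaps as planned, merging split hits and counting each catalytic domain once, so that Glyco_hydro_3 and Glyco_hydro_3_C do not count twice. Keep your truncation filter, normalisation and bootstrap, and report the two datasets separately. Expect GH5 among the leading cellulose-associated families. Read the ranking as encoded domain frequency rather than activity, since families such as GH3 and GH5 span several substrates.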